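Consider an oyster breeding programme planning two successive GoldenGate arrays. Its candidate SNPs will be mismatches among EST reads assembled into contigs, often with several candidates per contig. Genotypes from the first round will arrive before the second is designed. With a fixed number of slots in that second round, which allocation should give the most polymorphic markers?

A marker requires both a working assay and a variable site, so:

Yield = P(assay works) × P(site varies, given that it works).

A failed assay leaves variation untested, whereas a monomorphic call contradicts a prediction from that contig's reads. Pooling them as "no marker" erases the distinction. Whether it carries over to neighbouring SNPs must come from experience. In Atlantic cod it does: well-supported candidates yield about 1/2 on untried or failed contigs and about 1/3 on monomorphic ones.

With U, F and M slots given to those groups:

Expected markers ≈ (U + F)/2 + M/3.

Every six slots moved into M lose about one marker, so M should be filled last.

Is this sure to work in oysters? No. The fractions rest on one cod array. Check them by comparing markers per assay with roughly 150 assays in each group, and ignore history afterwards if yields are similar. Beyond that comparison and any indispensable genes, allocate the slots to untried contigs and different SNPs on failed ones.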